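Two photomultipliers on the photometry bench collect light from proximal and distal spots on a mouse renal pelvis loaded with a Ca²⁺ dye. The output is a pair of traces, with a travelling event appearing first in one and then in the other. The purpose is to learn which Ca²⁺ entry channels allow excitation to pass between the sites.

1. Plan four treatment groups: isradipine, nicardipine, TTA-A2 and equally timed solvent controls. Either dihydropyridine alone could mislead, since at 1 µM the first can flatten Ca²⁺ signals while the second leaves their frequency and transmission nearly normal.
2. Test every decade from 1 nM through 10 µM, collecting five minutes after a ten-minute wait. The range matters because Cav1.3 L-type channels are comparatively hard to block, while micromolar isradipine also inhibits T-type channels.
3. Compare each site with its control, animal by animal, because about half of events ordinarily miss the distal region. Inspect the wall whenever traces flatten, as it may still contract.
4. Look for agreement below 1 µM, where suppression by both dihydropyridines points to L-type dependence. Isradipine sensitivity alone leaves Cav1.3, T-type channels, or both possible, and persistent events cannot exclude L-type channels.
5. Use selective block by TTA-A2 to assess T-type involvement, without assuming isradipine works likewise.
6. Flag these mechanisms as unproven. Dihydropyridine-insensitive mutants or cell-specific knockouts would test them.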